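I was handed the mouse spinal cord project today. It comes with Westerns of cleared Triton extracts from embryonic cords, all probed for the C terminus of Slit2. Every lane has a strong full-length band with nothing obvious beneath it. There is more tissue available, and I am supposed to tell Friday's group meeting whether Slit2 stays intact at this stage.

I can't judge cleavage without knowing whether the fragment was extracted. Fly Slit results vary inexplicably between labs: its C-terminal piece may show near 80 kDa without collagenase, or barely show until digestion reveals it near 40 kDa. Mouse may differ, so I must check. I'll inspect both regions and Slit2's predicted fragment size, then probe for the N-terminal fragment, which would indicate cleavage. Before invoking degradation or absent processing, I'll blot dissociation medium and a hot SDS pellet extract, and test matrix retention by incubating cells with and without collagenase.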